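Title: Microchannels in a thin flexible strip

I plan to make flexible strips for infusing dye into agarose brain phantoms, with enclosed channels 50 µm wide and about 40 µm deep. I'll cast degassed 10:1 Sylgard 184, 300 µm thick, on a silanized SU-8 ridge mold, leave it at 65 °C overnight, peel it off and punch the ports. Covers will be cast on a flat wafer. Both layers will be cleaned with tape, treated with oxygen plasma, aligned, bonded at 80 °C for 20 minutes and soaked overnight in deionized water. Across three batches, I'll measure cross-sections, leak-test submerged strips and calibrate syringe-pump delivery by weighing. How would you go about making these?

Thin silicone raises an immediate question about whether the channels will survive handling and bonding. A 40 µm channel in a 300 µm layer leaves a roof of about 260 µm spanning only 50 µm, so collapse is very unlikely. Silanization should allow a clean peel. Shrinkage after curing at 65 °C is roughly one percent, which hardly matters against a featureless cover, and the finished cross-sections will be measured anyway.

Plasma treatment followed by contact and a short bake is a suitable way to join these layers. The overnight soak comes after the bond has formed, causes negligible swelling and helps keep the oxidized walls wettable. The ports are a likelier weak point because thin PDMS grips tubing poorly, but the submerged leak test addresses that directly.

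A subtler question is whether delivery measured on a balance will hold inside agarose, where the outlet meets extra resistance. For an illustrative 3 cm channel carrying 1 µL per minute, the pressure drop is roughly 4 kPa. Even several times that pressure is well below what a good plasma bond usually tolerates, and would barely deform such a thick roof. Because a syringe pump imposes displacement, added resistance should mainly lengthen the start-up transient without altering steady flow. Evaporation can bias the weighing of very small volumes, but ordinary covered collection handles it.

Weighing also measures liquid rather than dye, and PDMS absorbs some small hydrophobic dyes. Nothing stated calls for such a dye, however, and the highly charged, water-soluble ones commonly used in phantoms partition into it very little.

I would make the strips as planned. I am fairly confident in the fabrication sequence, and the main remaining risk, leakage at the ports, should be revealed by the checks already included.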